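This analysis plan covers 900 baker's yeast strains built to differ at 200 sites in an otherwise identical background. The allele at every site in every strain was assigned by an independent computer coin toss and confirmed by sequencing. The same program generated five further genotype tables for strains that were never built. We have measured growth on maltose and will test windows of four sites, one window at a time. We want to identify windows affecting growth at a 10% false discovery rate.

The five unused tables will serve as knockoffs in the standard filter. Testing windows individually can inflate false discoveries when knockoffs only approximate the linkage among variants, as hidden Markov models fitted to natural populations do. The likely reason is that a null window picks up more signal from correlated causal variants than its controls can. Here, alleles were assigned independently, and the controls follow exactly the same distribution. A null window therefore has no systematic advantage, and no replacement generator is needed.

We will compute T = −log10(p) with the same test in all six tables. A window's margin will be its highest T minus the median of the other five. For each threshold t, R will count windows won by the real table with margins of at least t, and K will count those won by a control. We will select real winners at the smallest t for which (1 + K)/(5 × max(1, R)) ≤ 0.10, and report the list as controlled at a 10% false discovery rate.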